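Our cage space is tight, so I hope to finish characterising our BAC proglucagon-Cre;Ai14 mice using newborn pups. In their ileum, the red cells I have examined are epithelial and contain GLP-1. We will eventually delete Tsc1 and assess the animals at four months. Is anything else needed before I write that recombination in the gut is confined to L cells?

Yes, you need four-month-old tissue. Newborns look deceptively clean because this driver's other intestinal population, hormone-negative mesenchymal cells, becomes visible over the first few weeks. Stain adult sections, including proximal duodenum, for GLP-1, vimentin and α-smooth muscle actin. Survey many villus cores for red, elongated cells lacking hormone but showing either of the other markers. Report lamina propria and epithelium separately, and include both when calculating the proportion of red cells containing GLP-1. Losing a tumour suppressor in this stroma can apparently produce growths, which you might otherwise blame on L cells.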